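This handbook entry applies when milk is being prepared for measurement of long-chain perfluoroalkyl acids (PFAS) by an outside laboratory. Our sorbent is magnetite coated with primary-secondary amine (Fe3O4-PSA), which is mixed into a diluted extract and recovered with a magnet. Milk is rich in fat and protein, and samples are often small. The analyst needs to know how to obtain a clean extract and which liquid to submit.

Acetone alone releases most long-chain PFAS from Fe3O4-PSA within about 30 seconds. An organic wash followed by basic elution, as used on weak anion-exchange cartridges, can therefore send the analytes to waste and produce false negatives.

1. Add isotope-labelled standards to 2 g of milk to correct for losses. Extract with 2 mL water, 2 mL acetonitrile containing 0.1% formic acid, and 1 g sodium chloride.
2. Centrifuge, hold the supernatant at −20 °C for one hour, and filter. Fat must come out now, because a later solvent wash would carry off PFAS too.
3. Dilute 1 mL twentyfold with water and set the pH to 6. Dilution weakens the solvent, and the coating loses its positive charge near pH 8.
4. Vortex with 20 mg of particles for ten minutes and separate magnetically. Extra sorbent or time can reduce recovery.
5. Sonicate the particles in 2 mL acetone for 30 seconds, and **keep this liquid, because it is the sample**. Longer treatment brings no dependable benefit.
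6. Remove the particles, take the acetone almost to dryness under nitrogen, and redissolve in 200 µL methanol. Ship in polypropylene without PTFE liners, since fluoropolymers can add background.

If someone has already collected water, acetone and ammoniated methanol in that order, submit the acetone. The last fraction probably holds only leftovers.

That distribution is inferred, and support comes from a single laboratory's particles. Before using irreplaceable milk, analyse all fractions from blanks and spiked controls, adding labelled standards after elution so that they cannot mask losses. Calculate absolute recovery as 100 × (amount found − unspiked amount) / amount added, accounting for the aliquot. The final procedure should give corrected recoveries of 70–120% with relative standard deviations under 20%. Test separately before applying it to short-chain acids, neutral precursors or another amine sorbent.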